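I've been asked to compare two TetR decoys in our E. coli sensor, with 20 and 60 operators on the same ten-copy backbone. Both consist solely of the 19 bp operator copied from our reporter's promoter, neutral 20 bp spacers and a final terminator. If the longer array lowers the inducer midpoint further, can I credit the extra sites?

I'd be using site count as a measure of binding capacity, which can mislead when sites have different neighbours. Operators within intact promoters capture TetR less well than bare ones, possibly because transcription initiation gets in the way. A difference in architecture could thus pass for an effect of number.

That requires promoter context in one of the arrays, though. Our operator comes from a promoter, but the polymerase recognition elements don't come with it. Both arrays are bare, and even their spacing agrees.

So yes, I can read the shift as more sites holding more TetR. I'll run the ordinary titration beside the empty backbone, and plot the midpoints against zero, 200 and 600 sites per cell.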